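After a week with the growth factor GM-CSF, a well of mouse granulocyte-monocyte progenitors holds few dendritic cells. That harvest date suits a quicker kind of progenitor. These cells peak only after the second week, probably because they have several intermediate stages to pass through.

Touch-insensitive worms face a similar handicap in odour tests. Washing leaves them clumped while normal worms set off, so they have less time to follow an ageing scent, and their attraction is probably understated. In each case, a timetable made for the prompt turns lateness into apparent inability.

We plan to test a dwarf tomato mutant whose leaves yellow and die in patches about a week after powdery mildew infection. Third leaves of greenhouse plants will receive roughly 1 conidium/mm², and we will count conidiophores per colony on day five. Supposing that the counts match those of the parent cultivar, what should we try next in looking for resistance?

The tomato's response, like the progenitors' output or the worms' departure, comes late for the assay. On day five the fungus still has the living cells it needs, so equal counts could conceal resistance. Unlike the worms, though, the plant can't be given a head start, because infection is what sets it off. In Arabidopsis, heavier inoculation can bring lesions forward, and the associated resistance probably depends on density. That evidence is thin, and in tomato it is only a suspicion.

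Try a denser, later assay. Pilot 1, 20 and 100 conidia/mm², recording when lesions appear and confirming that uninoculated plants have none. Start with about 100 conidia/mm² and day seven for the main comparison, moving the harvest if necessary to three days after lesion onset. Colonies will merge, so count conidiophores per mm² of leaf, dead areas included, and retain the sparse assay for comparison.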